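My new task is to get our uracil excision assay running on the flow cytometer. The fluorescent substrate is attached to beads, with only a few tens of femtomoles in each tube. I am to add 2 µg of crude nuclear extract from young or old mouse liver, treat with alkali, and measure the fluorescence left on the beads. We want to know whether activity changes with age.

Beads still leave me with very little tethered DNA facing lots of nuclear protein, which will probably bury it. I should expect poor cleavage that gets worse with extra extract. The rough 0.5 µg limit for wells may differ here, so I need my own checks. All tubes, including purified standards, will get herring sperm DNA as competitor from day one. I will titrate around 1 µg/ml at my heaviest load, keep the minimum that maximizes cleavage without affecting standards, and verify that activity scales with extract before comparing ages.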